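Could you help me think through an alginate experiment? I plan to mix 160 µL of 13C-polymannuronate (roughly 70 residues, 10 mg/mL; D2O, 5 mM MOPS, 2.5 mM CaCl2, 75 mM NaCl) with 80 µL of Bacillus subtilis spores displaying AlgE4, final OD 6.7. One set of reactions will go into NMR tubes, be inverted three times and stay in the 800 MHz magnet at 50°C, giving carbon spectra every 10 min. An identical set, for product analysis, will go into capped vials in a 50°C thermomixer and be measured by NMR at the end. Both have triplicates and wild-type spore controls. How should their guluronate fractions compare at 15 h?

The main difference between the sets is mixing, so I would check whether spores could sink out of the unstirred sample and leave the polymer without enzyme. A spore is about 1 µm across and only roughly 0.1 to 0.2 g/mL denser than D2O. Stokes' law gives a rough settling speed of 0.3 mm per hour, or 4 to 5 mm over the run. Your 240 µL stands about 17 mm high in a 5 mm tube and about 50 mm in a 3 mm tube, so most spores stay suspended. The polymer also diffuses a few millimetres in that time, and any convection at 50°C helps further.

Much faster settling would require large clumps. AlgE4 makes alternating MG sequences, and such short chains at under 2 mM calcium should not gel and gather the spores. Neighbouring spores are only around ten micrometres apart, a distance the substrate crosses in well under a second, so shaking adds little.

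Expect essentially the same guluronate fraction in both sets at 15 h, at most about 0.5, with none formed in the wild-type controls.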